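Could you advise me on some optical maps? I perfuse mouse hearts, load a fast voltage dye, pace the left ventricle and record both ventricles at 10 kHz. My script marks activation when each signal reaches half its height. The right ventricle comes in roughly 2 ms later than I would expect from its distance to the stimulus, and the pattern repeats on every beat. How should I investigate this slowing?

Start with the raw upstrokes, because the whole lag could be an artifact. The right ventricular wall is thin, and your signal probably includes fluorescence from the septum. A later contribution adds a slow climb after the fast rise. That increases the total height and can postpone the halfway crossing by about 2 ms, just as reproducibly as a real delay.

Using minimal filtering, label each trace as a uniform rise, a slow foot before a fast rise, or a fast rise before a slow phase. See whether that last group covers your late region.

Next, retime every site at the peak of its Savitzky–Golay derivative. Use the shortest window that gives a stable peak, and check that the peak lies on the initial fast phase. Map the old time minus the new time and recalculate the lag.

This only halves the error, roughly, so a remaining millisecond proves little. These sizes rest on limited evidence, so check against the steepest downstroke of unipolar electrograms. Until then, report both timings without calling a small lag in two-phase traces slow conduction.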